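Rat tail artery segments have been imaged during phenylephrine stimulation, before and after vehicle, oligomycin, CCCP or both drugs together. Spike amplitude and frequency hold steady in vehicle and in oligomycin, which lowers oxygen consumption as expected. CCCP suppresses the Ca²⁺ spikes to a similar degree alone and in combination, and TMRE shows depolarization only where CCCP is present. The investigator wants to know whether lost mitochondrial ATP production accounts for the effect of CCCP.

A quick answer blaming ATP would confuse what CCCP can do with what it did here. The standard oligomycin comparison resolves this, as follows from the way each recording arises.

CCCP depolarizes mitochondria, stops their ATP synthesis and can make the synthase consume ATP. Oligomycin stops the enzyme in both directions without depolarization. If lost synthesis were enough to silence spikes, both drugs would therefore inhibit.

The converse is less secure. Oligomycin can leave the respiratory chain reduced and raise reactive oxygen species, which can also inhibit spikes. When both drugs suppress activity, each must be retested with a mitochondrial antioxidant, alongside oxidant measurements. This effect varies among laboratories and should be checked in any preparation where oligomycin inhibits. In these segments it leaves spiking intact, so there is no inhibition for oxidants to explain or for an antioxidant to relieve. The usual calculation can proceed.

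1. Each F/F₀ trace contains fast spikes on a slow plateau. Fit an asymmetric least squares baseline and divide by it to obtain spike amplitude and frequency. Inspect the plateau separately, because its preservation argues against reduced influx.
2. Segments begin with different activity, so define inhibition as I = 1 − after/before, and average within each animal.
3. Estimate I(oligomycin) − I(vehicle) with a confidence interval. A narrow interval around zero makes lost synthesis an unlikely explanation. The fall in oxygen consumption shows that the drug reached its target.
4. Estimate I(both) − I(oligomycin), using Welch's test if the groups are unpaired. The synthase is blocked in both groups, so this difference cannot come from ATP consumption by its reversal.

The first difference is negligible here and the second is substantial. CCCP therefore probably acts through depolarization. Impaired mitochondrial Ca²⁺ uptake near IP₃ receptors is a plausible link, although these recordings do not measure it.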